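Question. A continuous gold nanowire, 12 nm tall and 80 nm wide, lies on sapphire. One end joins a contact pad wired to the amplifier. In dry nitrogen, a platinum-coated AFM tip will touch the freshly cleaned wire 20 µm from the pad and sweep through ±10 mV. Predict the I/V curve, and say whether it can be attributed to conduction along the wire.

Model answer. Surface oxide often spoils contact to metals, but gold forms none under these conditions.

The low tip height recalls measurements in which a nearby electrode supplies current that is mistaken for the specimen's. Over a conductive substrate, unexplained leakage can make insulating particles appear conducting up to about 20 nm. Results vary by laboratory, so that geometry calls for a check with reference particles.

That artefact requires a conductive substrate just below the tip. Here the support is sapphire, an excellent insulator, and the other electrode is 20 µm away. The wire's height is therefore not the gap being bridged.

Run the sweep as described. Within the amplifier's range, expect a straight line through the origin, showing conduction along the wire, with a slope set by the wire and contact resistances in series.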